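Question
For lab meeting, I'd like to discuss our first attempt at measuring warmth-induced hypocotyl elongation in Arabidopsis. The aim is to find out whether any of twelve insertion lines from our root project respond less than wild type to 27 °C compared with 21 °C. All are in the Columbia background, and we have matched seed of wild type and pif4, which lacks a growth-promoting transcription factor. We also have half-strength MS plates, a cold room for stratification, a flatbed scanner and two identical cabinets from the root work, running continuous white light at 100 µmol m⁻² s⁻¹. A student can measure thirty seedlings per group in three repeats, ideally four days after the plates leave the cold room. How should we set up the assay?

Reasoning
Detecting a reduced response requires a wild-type response large enough to be divided into fractions. Germination takes about a day and a half of the four days, leaving little more than two for elongation. From general knowledge of Columbia, continuous light at 100 µmol m⁻² s⁻¹ should give hypocotyls of only 1 to 1.5 mm at 21 °C, and warmth might add a millimetre or less by then. A line missing a third of its response would differ by 0.3 mm at most.

Scanner resolution is not the obstacle, since 1200 dpi gives pixels of about 0.02 mm. Seed history is already matched, and thirty seedlings should average out much individual scatter. Plate effects and uncertainty in locating the root junction, however, could each approach 0.2 mm.

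The small signal comes from competition between light and temperature. Light activates phytochrome B, which suppresses PIF4, while warmth speeds its reversion to the inactive form. Bright, unbroken light keeps reactivating it and also restrains elongation through cryptochrome. The settings inherited from the root work therefore risk making wild type look much like pif4. Darkness would fail the other way, with long hypocotyls at both temperatures, and growing for a week would miss the preferred schedule. Dimmer light lets thermal reversion compete and should widen the difference to a few millimetres. The direction is fairly secure, although the size is an estimate.

The assay should therefore run at about 30 µmol m⁻² s⁻¹ of continuous light, using neutral mesh and matching the intensity at plate level in both cabinets. Stratified seed on vertical half-strength MS plates should spend the first day at 21 °C, so that germination starts alike, before half the plates move to 27 °C for three days. One preliminary run with wild type and pif4 should confirm clear separation under these settings. The twelve lines can then follow in three repeats alongside both controls, scanned on day four and judged by the genotype-by-temperature interaction in log length.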